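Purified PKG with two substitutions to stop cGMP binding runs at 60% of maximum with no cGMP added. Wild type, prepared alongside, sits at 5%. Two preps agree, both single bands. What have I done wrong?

Probably nothing. The cGMP-binding domains also hold PKG switched off, so substitutions there can weaken autoinhibition. Two matching preps and a quiet wild type suggest a partly constitutive mutant.

Run a cGMP titration on both. A flat 60% supports that explanation. If the mutant responds at unusually low concentrations, it still binds and may have carried nucleotide through purification, so dialyse extensively or check a boiled sample by LC-MS. Intact mass would exclude a small clip near the autoinhibitory region.

For a cGMP-insensitive control with low basal activity, try the substitutions singly or choose another pocket residue. If you just need an inactive control, mutate the catalytic lysine.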